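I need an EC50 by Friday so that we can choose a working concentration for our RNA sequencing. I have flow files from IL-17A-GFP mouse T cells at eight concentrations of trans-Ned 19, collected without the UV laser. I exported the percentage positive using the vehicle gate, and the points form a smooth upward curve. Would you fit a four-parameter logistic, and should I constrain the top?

Ordinarily you would fit those percentages directly, but they may include negative cells brightened by the drug. Trans-Ned 19 can reach the GFP channel without UV, so your EC50 could partly describe compound loading. Evidence for this is sparse, so test it before fitting.

Repeat the titration with GFP-negative cells alongside, identically handled at all eight concentrations and in vehicle. Cut each control at its 99.5th percentile, and use that cutoff only for reporters given the same concentration. Fit the regated percentages if a trend remains, and postpone choosing the sequencing dose until then.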